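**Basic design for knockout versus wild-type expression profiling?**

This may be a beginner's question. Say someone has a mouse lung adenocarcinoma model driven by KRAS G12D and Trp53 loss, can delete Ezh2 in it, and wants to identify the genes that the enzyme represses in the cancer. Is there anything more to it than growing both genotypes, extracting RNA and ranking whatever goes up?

Most people would start with monolayers and look for Hox induction as reassurance. They would get it, too, because Ezh2 deletion raises Hox genes in monolayers of this cancer. In tumoroids and actual tumors, however, those genes stay silent, and many expression signatures run the opposite way from those on plastic. Your choice of material matters more than your ranking method.

Use tumoroids together with cancer cells freshly sorted from tumors. Tumoroids take more effort to expand, but they are the closer match to the animal. Confirm excision by PCR, and make Foxp2 your positive control, as it increases in flat culture, tumoroids and tumors.

Run one null-versus-wild-type comparison for tumoroids and another for sorted cells. Keep genes with a log fold change over 0.5 and an FDR under 0.05 in each, and don't be alarmed when only a handful remain. Narrow these to the ones losing at least half their H3K27me3 in spike-in-normalized ChIP. Then add back wild-type or catalytically inactive EZH2, and pursue the genes that only the active enzyme turns down again.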